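In second instar Drosophila larvae, inducing dominant-negative dynamin (shibire K44A) in the gut's absorptive cells causes only a transient build-up of lipid droplets. Droplets increase by 3 hours, fill most of the posterior midgut by 6 hours, and are almost gone by 24 hours. Inducing for a day to get a strong effect would therefore miss the build-up.

Dynamin drives endocytosis, and the early build-up probably reflects failed lipid export: lipid transfer particle, which loads gut lipid onto the carrier lipophorin, collects at cell boundaries at the same time. Why the droplets then vanish is unknown. Prolonged inhibition may impair lipid uptake, or it may damage cells or stop feeding.

To study the build-up, harvest at about 6 hours. This gives loading that looks like that of lipoprotein-deficient guts, though it may not be the peak. The size of any triglyceride change isn't established, so measure it directly if you need a number.

Check the timing in your own setup:

1. Use MyoIA-GAL4 with temperature-sensitive Tubulin-GAL80ts to control expression. As starting conditions, rear larvae at 18°C and induce on prewarmed food at about 29°C. Shift driver-only controls identically. Dye the food, and if larvae stop eating, don't attribute later changes to lipid transport alone.
2. Stain guts with Nile red at 0, 6 and 24 hours.
3. If only guts expressing the mutant dynamin fill and then empty, harvest near 6 hours. If they stay loaded above controls, a later harvest is usable. If controls change in the same way, examine temperature, food and larval stage. If nothing accumulates, check 3 hours, 12 hours and transgene expression.

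For the main experiment, stagger the shifts so that every sample has the same induction time, and stain siblings at harvest to confirm loading.

Whether the same reversal occurs in third instars or adults, with other diets or drivers, or with other trafficking blocks such as temperature-sensitive shibire, Rab5 or clathrin isn't established. Compare an early and a late time in those cases before committing samples.

A late harvest works for RNAi against lipophorin, lipid transfer particle or microsomal triglyceride transfer protein in the fat body, because guts are still loaded days later. Mutants for either of the last two also have loaded guts and involve no induction to time. Use 24 hours if your question is the gut's state after a day of dynamin inhibition. To capture the build-up, harvest at about 6 hours unless your own time course shows a better window.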